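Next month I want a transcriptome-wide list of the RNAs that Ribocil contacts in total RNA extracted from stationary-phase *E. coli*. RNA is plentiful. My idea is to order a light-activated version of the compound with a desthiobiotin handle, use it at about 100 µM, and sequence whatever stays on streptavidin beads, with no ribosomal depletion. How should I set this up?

A quick list from that design could include RNAs that Ribocil never bound and omit the FMN riboswitch itself. Preinstalled desthiobiotin can bring substantial ligand-independent capture, even though free Ribocil still competes at the target. At my dose, without depletion, the target can also fail to stand out against a ligand-free control in sequencing, possibly because of that background or because of low coverage.

So I need a diazirine-alkyne probe and its ligand-free match, used at equal concentrations. I will incubate each with 5–10 µg of refolded RNA for 30 minutes at 37 °C in the dark, irradiate at 365 nm for 15 minutes, and ethanol-precipitate. Only then does the tag go on, using 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate for an hour at 37 °C. A second precipitation precedes streptavidin capture.

The complete procedure should improve RT-qPCR selectivity two- to threefold, with some background left. I will order both alkynes and make the ligand-free sample my sequencing baseline.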